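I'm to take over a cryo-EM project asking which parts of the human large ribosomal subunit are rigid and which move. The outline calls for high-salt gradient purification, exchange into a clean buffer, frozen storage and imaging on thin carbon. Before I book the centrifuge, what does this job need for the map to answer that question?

Global resolution mostly reports on the core, so even 2 Å won't vouch for the edges. With little sucrose, frozen subunits can aggregate and their peripheral rRNA can become disordered, carbon film included. I could easily misread that as natural movement.

That makes the buffer exchange the step to change. The evidence for keeping sucrose is limited, and I can't say which stage benefits, but the contrast cost is tolerable. I'll store the stock in about 12%, plunge at 1.2%, and never call something mobile on faint density alone.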